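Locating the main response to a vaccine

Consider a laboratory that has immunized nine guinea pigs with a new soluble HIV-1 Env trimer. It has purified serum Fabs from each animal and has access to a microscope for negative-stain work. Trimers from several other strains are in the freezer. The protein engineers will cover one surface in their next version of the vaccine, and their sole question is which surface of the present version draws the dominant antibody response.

Map the Fabs on the immunizing trimer alone. For each animal, incubate 15 µg of trimer overnight with 0.5–1 mg of Fab, isolate the complexes by size exclusion and prepare stained grids. Collect similar numbers of particles, classify them and identify the site most consistently occupied. Record any trimer disassembly. Because occupancy is only a rough guide to antibody abundance, settle close rankings with competition or epitope-mutant binding assays.

A second, related trimer becomes necessary when investigators want to list all detectable targets or argue that a group failed to respond at some site. The antibodies that escape a matched map are probably subdominant, and they often recognize conserved parts of gp41. Such questions call for separate maps on both proteins, combined for each animal.

Here the engineers need only the dominant response, so overlooking a minor one would not alter their choice. Another strain's trimer might even fail to bind the very antibodies they want to locate. The report should name the leading site and make no claim about unoccupied ones.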